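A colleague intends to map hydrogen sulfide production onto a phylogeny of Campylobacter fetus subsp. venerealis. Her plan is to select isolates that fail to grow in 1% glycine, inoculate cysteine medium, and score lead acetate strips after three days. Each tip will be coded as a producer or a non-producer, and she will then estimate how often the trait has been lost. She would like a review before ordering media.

The main change I recommend is to keep the negative vials and score them again on day five. Some biovar intermedius isolates leave the strip white at three days, and most of these blacken it within two more. Biovar venerealis stays negative. On her tree, a late producer surrounded by prompt ones would look like an evolutionary loss that never occurred. The early reading could miss something like a fifth of intermedius isolates, although that proportion may not carry over to her collection. Recording both readings will show her how common late positives are.

I would arrange the work as follows.

1. Select isolates by PCR, since glycine tolerance misidentifies some subsp. venerealis as subsp. fetus and would drop valid tips. Require nahE as well as ISCfe1, because the ISCfe1 assay can also amplify a C. hyointestinalis strain. Choose ISC2 primers, as the 2007 primers are predicted to miss some strains.
2. Set up the isolates beside an uninoculated vial, a biovar venerealis strain and an intermedius strain known to make H2S. Hold these controls for five days. If either negative control blackens, or the producer fails to, investigate purity and reagents before accepting any scores.
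3. Read at 72 hours, then reread all negatives at five days. Blackening at either time counts as production.
4. Run L-cysteine transporter PCR on the remaining negatives. A 310 bp product identifies biovar venerealis. A 714 bp product favours intermedius and should be reported together with the negative strip.

The last step gives a genotype and does not demonstrate that the isolate makes the gas. She should therefore map two separate characters, the five-day strip result and the transporter type where tested, and book the incubator for five days.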